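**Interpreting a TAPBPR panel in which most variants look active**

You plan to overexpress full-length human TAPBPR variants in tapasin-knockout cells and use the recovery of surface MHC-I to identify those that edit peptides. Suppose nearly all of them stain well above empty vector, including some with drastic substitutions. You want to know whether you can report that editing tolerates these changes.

Full-length TAPBPR stays mostly inside the cell, and in that form it can restore surface MHC-I even when editing is defective. The TN6 mutant, whose binding to folded MHC-I is disrupted, still rescues effectively when overexpressed. A signal above empty vector therefore shows only that a variant restores surface MHC-I.

**Fix**

1. Change the construct, which is the step that matters most. Fuse each luminal domain to the HLA-G transmembrane domain. This chimera reaches the cell surface, and it rescues as wild type but not as TN6.
2. Transfect the variants beside empty vector, wild-type chimera and TN6 chimera.
3. Read surface MHC-I by flow cytometry after 24 hours. Measure total and surface TAPBPR too, so that a poorly expressed variant is not called inactive.
4. Calculate relative rescue as (mutant − vector)/(wild type − vector). TN6 should lie near zero.
5. Purify the ectodomains of the hits. Follow fluorescent peptide loading by polarization, using MHC-I with a moderately stable placeholder peptide that exchanges little by itself.
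6. Fit a single exponential at each TAPBPR concentration, plot apparent rate against concentration, and compare the slopes with wild type.

**Scope**

The difference between formats is established for overexpressed human TAPBPR with HLA-A\*02:01 in tapasin-knockout Expi293F cells. With another line, allotype, anchor or expression level, first check that an active chimera rescues and TN6 does not at matched expression. Rely on purified-protein exchange until they separate. A chimera that fails to rescue is not necessarily inactive, since chicken TAPBPR fails on this allotype as a chimera yet catalyzes exchange when purified.

Report the full-length results as restoration of surface MHC-I, and base any claim that editing tolerates a substitution on the chimera screen and its biochemical confirmation.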